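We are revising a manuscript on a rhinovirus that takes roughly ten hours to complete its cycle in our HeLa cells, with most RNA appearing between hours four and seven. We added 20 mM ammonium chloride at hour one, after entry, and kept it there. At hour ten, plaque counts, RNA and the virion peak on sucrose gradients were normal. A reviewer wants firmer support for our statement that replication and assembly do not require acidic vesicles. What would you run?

Most people would first add replicates or another readout, but these would inherit the same blind spot. Early, uninterrupted exposure can leave all three of your measurements normal even when a fresh dose during the RNA rise would depress them sharply.

Keep 20 mM and move the starting time. Treat parallel synchronized cultures beginning at hours one, three, four, five, six, seven and nine, with corresponding medium changes in controls. Hourly spacing matters because a vulnerable period may be short. Take a sample at each addition to tell arrest from loss, harvest the rest at hour ten, and calculate log10(treated/control) for plaques and RNA.

Should one time stand out, repeat it with bafilomycin and compare vesicle pH then in freshly treated and long-treated cells. Acidity returning only in the latter would support compensation, which remains unproven. Rerun your gradients there too, but check viral protein synthesis and include a replication inhibitor before blaming assembly.

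Keep your statement only if no addition inhibits despite confirmed neutralization. Meanwhile, write that treatment from hour one left final yield unchanged.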